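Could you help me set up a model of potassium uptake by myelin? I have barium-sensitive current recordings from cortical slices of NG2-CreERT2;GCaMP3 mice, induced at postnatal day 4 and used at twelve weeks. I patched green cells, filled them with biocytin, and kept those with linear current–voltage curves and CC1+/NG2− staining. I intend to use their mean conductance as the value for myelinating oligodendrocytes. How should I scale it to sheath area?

Assign that conductance to differentiating, putatively premyelinating oligodendrocytes, and postpone scaling it to sheaths. GCaMP3 fades with maturation, so patching green cells tends to miss myelinating ones, even at twelve weeks. Your criteria are already met before myelination, so the model would probably inherit the wrong stage's conductance.

Evidence for the fading is qualitative, so stain your filled cells for myelin basic protein (MBP). Use only cells with processes continuous with MBP+ sheaths for the myelin parameter. If none qualify, record again using a reporter verified to stay bright in mature cells.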